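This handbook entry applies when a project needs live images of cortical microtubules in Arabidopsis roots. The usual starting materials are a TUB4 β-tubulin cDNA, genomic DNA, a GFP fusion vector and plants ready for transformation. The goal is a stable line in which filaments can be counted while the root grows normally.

Filament images arise when tagged tubulin joins the polymer, while unincorporated protein adds haze. Wild-type GFP-TUB4 incorporates in shoots but stays cytosolic in roots, so the tubulin itself needs changing.

1. Replace Thr166 with alanine (T166A), counting from tubulin's initiator methionine. This step matters most because it strongly promotes root incorporation.
2. Fuse GFP to the N-terminus of the full-length cDNA. No special linker or introns are needed.
3. Use about 1.5 kb of native TUB4 promoter, because 35S expression reduces seedling growth and survival.
4. Screen roots of about ten independent lines, ideally beside a wild-type fusion, because shoots do not predict root labelling.
5. Divide the filaments crossing a line across the cell by its length to obtain density. Check peaks against tubulin antibody staining to confirm that they are microtubules.
6. Compare elongation, skewing and cell-file twisting with untransformed roots, because the evidence for normal growth is only qualitative.

Use an independent marker as well for dynamics, which remain unvalidated, and for NEK6 or phosphorylation work, since T166A removes a candidate regulatory site.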